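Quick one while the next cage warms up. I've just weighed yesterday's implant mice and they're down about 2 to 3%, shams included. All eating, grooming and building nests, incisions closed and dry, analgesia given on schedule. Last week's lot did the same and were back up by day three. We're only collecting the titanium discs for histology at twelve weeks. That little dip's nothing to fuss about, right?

Right, that's nothing to fuss about. A 2 to 3% dip the day after surgery is normal after anaesthesia and a night of eating and drinking a little less. The shams match, the mice are behaving well, and it won't matter to your twelve-week histology.

Finish the analgesia as planned and keep weighing daily, at about the same time, until they're back to baseline. I'd only call the vet if one keeps losing past day three, nears your protocol's weight limit, becomes hunched or stops eating, or has a wound that swells, weeps or opens. Carry on with the next cage.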